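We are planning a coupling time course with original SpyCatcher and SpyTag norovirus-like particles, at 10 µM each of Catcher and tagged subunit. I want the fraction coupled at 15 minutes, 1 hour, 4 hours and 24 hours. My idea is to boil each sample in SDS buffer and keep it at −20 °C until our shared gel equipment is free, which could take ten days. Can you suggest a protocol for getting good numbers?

Most people would boil each time point and put it away, assuming that the reaction is over for good. With these partners, however, prolonged storage of denatured samples inflates the apparent efficiency. This is known from bench experience rather than published measurements. The isopeptide bond gives the same band shift whenever it forms, so your reaction would look further along than it was. One possible cause is that some SpyCatcher refolds in SDS.

The best fix is to remove the wait.

1. Book the equipment first, and start four reactions 24 hours, 4 hours, 1 hour and 15 minutes before a common finish.
2. Have the gel ready, boil all four samples together, and load immediately.
3. For each lane, calculate efficiency as conjugate signal divided by the sum of conjugate and uncoupled tagged capsid signals.

If a later experiment makes storage unavoidable, the measures to try are quenching with excess SpyTag peptide before adding SDS and freezing the boiled samples at −80 °C. Both are untested, so check your storage procedure as follows.

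1. Boil the particles and SpyCatcher separately in sample buffer, then mix them at normal gel-sample concentrations. Any conjugate in this control must have formed after boiling.
2. Boil a real reaction sample alongside them. An early time point is useful because plenty of both partners remains unreacted.
3. Split both samples, and run one aliquot of each immediately.
4. Run the others after your longest planned delay at your intended storage temperature, and quantify them in the same way.
5. Accept the procedure only if the control stays free of conjugate and the stored reaction agrees with the fresh one. A band that grows with storage means the delay is distorting the result.

For this time course, postpone the reactions until the day before your equipment slot, stagger their starts, and load all four straight after boiling.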